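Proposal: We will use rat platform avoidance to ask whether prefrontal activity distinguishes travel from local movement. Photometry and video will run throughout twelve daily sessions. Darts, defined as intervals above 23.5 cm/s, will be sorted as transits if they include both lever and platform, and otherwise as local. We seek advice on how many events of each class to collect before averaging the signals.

Review: Those targets depend on the sorting, which judges a movement's extent from the part that exceeds a cutoff. Trimming a path can remove places from it but never add them, so the mistakes all go one way.

Here, rats that are still accelerating as they leave the lever, or already braking before the platform, will have real transits sorted as local. Transits will look scarce, and the local average will contain travel signals, blurring the contrast. Collecting more events won't cure that.

Please set no targets until the darts have been sorted again as possible fragments of longer trips. Use the track from 1 s before onset through 1 s after offset, verify that span on video, and test half and double it. Flag overlaps with shocks or adjacent darts. Tabulate the classes under both definitions, and base the event targets on each rat's yield under the extended one.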